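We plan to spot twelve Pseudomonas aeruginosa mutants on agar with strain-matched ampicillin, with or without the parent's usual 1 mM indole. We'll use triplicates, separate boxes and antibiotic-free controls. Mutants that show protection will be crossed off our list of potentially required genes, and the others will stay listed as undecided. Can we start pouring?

You are giving different strains one dose, which can make those with another optimum look unresponsive. Mass spectrometry has that problem when the default collision energy leaves some easily broken peptides barely visible. With indole, a mutant protected only at another concentration can get its gene wrongly labelled as required.

That mistake depends on drawing a conclusion from a negative, and you will draw none. If a mutant lacking a gene is reproducibly protected at 1 mM, protection can happen without that gene, whatever other doses would show.

Go ahead without an indole titration. Read at 24 hours, compare survival with and without indole, and cross off each gene whose mutant is consistently protected.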